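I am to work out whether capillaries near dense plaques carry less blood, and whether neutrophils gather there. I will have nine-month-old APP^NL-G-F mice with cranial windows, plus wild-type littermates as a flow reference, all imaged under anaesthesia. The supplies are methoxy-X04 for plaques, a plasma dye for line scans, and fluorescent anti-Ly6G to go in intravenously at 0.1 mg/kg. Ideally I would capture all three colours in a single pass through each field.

A single pass would mean taking every flow value with antibody on board. This dose pushes cerebral flow up in anaesthetised APP^NL-G-F mice within 1.5 hours, and no such push is detected in wild-types. I could end up plotting plaque load against flow in partly treated animals, with too small a deficit relative to their littermates. Spotting stuck neutrophils wouldn't reassure me, as I wouldn't know how many had been stuck beforehand.

The picture isn't the same in every lab, so I need to see what our colony does. After baseline scans, I'll give some model mice anti-Ly6G and others a matching volume of vehicle, then rescan over a normal session. If the antibody mice gain more flow from baseline, the label is changing my readout.

That leaves me with two passes. On the first I'll map plaques, measure flow and save the coordinates. Then I'll inject and revisit those fields for neutrophils, noting their positions as post-antibody observations. The plaque-versus-flow plot and the genotype deficit will both come from pass one.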